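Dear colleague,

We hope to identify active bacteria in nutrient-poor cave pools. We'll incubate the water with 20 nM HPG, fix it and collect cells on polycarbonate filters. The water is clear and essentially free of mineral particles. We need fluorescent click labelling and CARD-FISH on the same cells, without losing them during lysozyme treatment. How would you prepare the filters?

Dear colleague,

Glowing mineral grains are the usual fear with caves, but your water lacks them.

Consider instead whatever will anchor the cells, because fibrous networks can hang on to dissolved reagents. Cellulose, for example, makes one sugar-chain enzyme seem feeble, probably by trapping it on the fibres. Your network would be agarose, which doubles background in marine samples if applied before clicking, possibly by trapping dye. I suspect that it would hide your slowest cells too, so compare embedded and bare killed-control wedges.

I would click first, with 5–10 µM picolyl azide for 30 minutes. Ordinary azide finds about half as many active cells in deep seawater. Wash three times and dry, then embed in 0.1% agarose and hybridise. Finish by transferring to 3% gelatine-coated slides, which should lower background about threefold, and verify recovery against your initial counts.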